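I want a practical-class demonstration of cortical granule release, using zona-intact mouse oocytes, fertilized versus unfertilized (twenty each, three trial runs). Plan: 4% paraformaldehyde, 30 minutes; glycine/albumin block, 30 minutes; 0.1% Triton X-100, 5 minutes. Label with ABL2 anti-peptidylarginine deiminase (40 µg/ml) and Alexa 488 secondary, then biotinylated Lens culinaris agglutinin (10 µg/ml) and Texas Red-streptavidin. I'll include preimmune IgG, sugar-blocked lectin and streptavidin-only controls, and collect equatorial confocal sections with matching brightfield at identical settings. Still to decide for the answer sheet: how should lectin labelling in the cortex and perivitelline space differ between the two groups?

I'll start with what this stain relies on. Lens culinaris agglutinin labelling of cortical granules was worked out on mammalian eggs, including mouse. It needs granules rich in suitable mannose-containing glycans, lying just beneath a membrane that mild detergent can open, in a cell clear enough to image. Mouse oocytes meet all of those conditions. Their zona passes lectin, antibodies and streptavidin, and keeping it on helps retain released material.

I do wonder about the zona itself, since it is made of glycoproteins and can bind lectin. To spoil the comparison, its signal would have to obscure both the cortex and the space outside it. Confocal sections with matching brightfield should separate these, except where the zona lies tight against the egg, so I'd have students look where the gap is widest.

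Could something else produce the red signal? Streptavidin can detect endogenous biotin, and the lectin could bind glycans on the antibodies applied earlier. However, endogenous biotin would appear through the cytoplasm and in the streptavidin-only control. Antibody glycans should contribute little beside the granules' own abundant glycoconjugates. Neither is likely to create or conceal the change at fertilization.

For the answer sheet, I'd say that unfertilized metaphase II oocytes show a bright, punctate band just under the plasma membrane, with little or no perivitelline labelling. The band is interrupted by a granule-free domain over the spindle, visible when the section passes through it. Fertilized eggs should show far fewer cortical puncta, with labelling now on the egg surface and in the perivitelline space, often in patches. Some granules will remain, and some exudate disperses or washes out, so the outside gain needn't equal the cortical loss. Any zona staining should be scored separately, and the sugar-blocked samples should be nearly dark in the red channel.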